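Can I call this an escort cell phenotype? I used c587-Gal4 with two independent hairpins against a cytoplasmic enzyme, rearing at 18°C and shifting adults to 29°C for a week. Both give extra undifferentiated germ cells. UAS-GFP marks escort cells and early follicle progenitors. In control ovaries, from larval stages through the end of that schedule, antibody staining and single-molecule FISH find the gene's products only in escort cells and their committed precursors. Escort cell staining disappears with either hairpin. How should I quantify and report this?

RNAi can remove a protein from cells in which the driver's GFP reporter is invisible, provided those cells make the protein in the first place. With c587, this usually matters for cap cells, which can be depleted even after rearing at 18°C. For a gene expressed in both cap and escort cells, that leaves the source of a phenotype uncertain.

Your gene, however, is expressed only in the escort lineage, by both RNA and protein, throughout the relevant stages. Any hairpin made in cap cells has nothing to silence, and the same goes for early follicle cells. You can call this an escort cell phenotype and analyze it in the ordinary way.

1. Use driver-only and hairpin-only controls of the same age and temperature history, stained alongside the knockdowns and imaged with identical settings.

2. Outline escort cells using position, shape and a marker other than the enzyme, so that depleted cells are still included.

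3. Subtract background, then divide mean knockdown intensity by mean control escort cell intensity. Report this fraction remaining separately for each hairpin. If the signal is at background, describe it as undetectable.

4. Count undifferentiated germ cells blind to genotype, for example as single cells with round spectrosomes. Sample several females from independent crosses, and account for germaria from one female being related observations.

5. Compare each hairpin with its controls and give the difference with a confidence interval. Agreement between your two hairpins makes an off-target explanation unlikely.

Show the control expression pattern beside the knockdown images, since it is what locates the requirement. You do not need an additional driver or a cap cell rescue for this conclusion. A suitable sentence is, "The enzyme is required in the escort cell lineage for normal germ cell differentiation."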